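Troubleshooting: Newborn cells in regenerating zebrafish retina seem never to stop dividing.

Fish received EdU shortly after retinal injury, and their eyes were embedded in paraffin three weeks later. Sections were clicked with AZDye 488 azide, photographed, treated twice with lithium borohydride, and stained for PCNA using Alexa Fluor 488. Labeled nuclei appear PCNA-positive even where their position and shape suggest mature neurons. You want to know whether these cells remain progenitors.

Likely cause: The PCNA photograph probably still contains EdU. Clicked AZDye 488 can remain bright after two borohydride treatments, although the similar dye on an antibody bleaches readily. Both signals are nuclear, so the overlap looks real. The evidence is qualitative and comes from paraffin-embedded mouse tissue, so test it in your fish sections.

Remedy:

1. Set the current double-positive counts aside. They show neither that the cells are progenitors nor that they have stopped cycling. PCNA in EdU-negative nuclei shows only that the antibody works.
2. Stain a neighboring section with PCNA in a well-separated channel, such as far-red. This is the essential fix: once you have clicked, green belongs to EdU alone.
3. If you can detect PCNA only in green, photograph it first on an unclicked section. Apply 1 mg/mL lithium borohydride for 15 minutes and make sure the signal has disappeared before clicking. This pretreatment does not noticeably weaken EdU detection.
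4. Run the click for 30 minutes in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Using 2–10 µM azide raises background.
5. Align the rounds on a lasting DNA stain, such as Vybrant DyeCycle Violet. You should not need to reapply it or repeat the click.
6. Photograph after every bleach, before adding antibody, at the settings for the coming round. From images with matched settings, calculate the residual fraction as (post-bleach intensity − background) / (pre-bleach intensity − background). A value near one means that bleaching removed almost nothing.
7. Carry another neighboring section through the procedure with the PCNA antibody left out. The proportion of its EdU-positive nuclei above your PCNA cutoff estimates how often you make a false call.

If you switch azide dye or bleaching agent, repeat the last two checks. An antibody conjugate's behavior cannot answer for a clicked dye.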